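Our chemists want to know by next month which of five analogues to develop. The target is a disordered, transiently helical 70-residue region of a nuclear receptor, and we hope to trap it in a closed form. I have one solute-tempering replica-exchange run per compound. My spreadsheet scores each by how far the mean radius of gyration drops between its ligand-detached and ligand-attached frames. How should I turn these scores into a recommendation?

Hold the ranking until you have simulated the region without any compound. Each score currently has its own unreliable baseline: detached frames can be around 1 Å more expanded than the ligand-free protein, even in apparently converged runs. You could be ranking that offset.

One apo run serves all five if force field, box and ladder match and lengths are comparable. Using unscaled replicas and a 6 Å heavy-atom contact cutoff, rescore each analogue as Rg(bound) − Rg(apo), adding blocking errors in quadrature. List Rg(unbound) − Rg(apo) alongside. How this varies between systems is poorly known, so repeat runs where it could change your choice.

Keep compounds that score zero, since they may still favour a compact helical form. Calculate Sα, the smooth count of helical six-residue windows, and map −RT ln P(Rg, Sα). Set common thresholds just above apo's main Sα minimum and around the compact basin, then compare each compound's compact helical population with apo's.

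Recommend analogues whose gains exceed error and survive moving both thresholds. Tell the chemists these are predictions needing experimental confirmation.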